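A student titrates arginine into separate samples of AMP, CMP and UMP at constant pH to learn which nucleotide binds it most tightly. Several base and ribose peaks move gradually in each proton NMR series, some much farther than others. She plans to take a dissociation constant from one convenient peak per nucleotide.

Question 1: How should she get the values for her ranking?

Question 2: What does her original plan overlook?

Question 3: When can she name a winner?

Answer 1: Fit one shared Kd per nucleotide, after fitting each proton separately as a diagnostic. With arginine concentration L in excess, use δ = δ₀ + Δδmax·L/(Kd + L), sharing only Kd. Show the per-proton spread. If large, saturating shifts conflict, report them separately instead.

Answer 2: Protons can disagree enough to reverse rankings. Extreme values often come from small or nearly linear shifts, which also distort averages.

Answer 3: The order must survive dropping each proton in turn. Pooling is unvalidated for amino acid–nucleotide binding, so confirm important rankings with another technique.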